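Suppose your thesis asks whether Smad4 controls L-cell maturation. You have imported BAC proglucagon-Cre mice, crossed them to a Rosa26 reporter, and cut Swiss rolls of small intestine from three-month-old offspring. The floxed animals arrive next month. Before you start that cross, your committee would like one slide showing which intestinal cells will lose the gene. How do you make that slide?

Most people stain for chromogranin A, run their eye along the epithelium and announce excellent specificity. But they have left out the inside of the villus. There, this driver also recombines in mesenchymal cells that make no proglucagon. You won't see them labelled in newborns, but by weaning they form clusters. Try HuC/D for neurons, then CD45 for leukocytes, and you still have no name for them.

So stain for GLP-1, vimentin and α-smooth muscle actin, using both of the last two because the cells vary. Count the lamina propria as carefully as the epithelium, through many villi, including the proximal duodenum. Look for spindle shape, core position and missing hormone together, since real L cells can express vimentin. Your specificity is labelled GLP-1 cells over every labelled cell, stroma included.

Why care? Because losing a tumour suppressor in these cells can apparently produce polyps. For other kinds of gene, we don't know. Separate stroma from epithelium and check Smad4 expression and recombination in each. If both express it, confirm your phenotype with a driver confined to epithelium.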